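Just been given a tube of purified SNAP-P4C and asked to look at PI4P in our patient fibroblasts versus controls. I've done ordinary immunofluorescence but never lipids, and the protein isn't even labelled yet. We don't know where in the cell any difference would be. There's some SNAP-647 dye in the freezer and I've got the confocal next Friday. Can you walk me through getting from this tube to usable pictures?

Label it now. One protocol shows surface, Golgi and endosomal PI4P together with this probe, but pilot it on your fibroblasts before Friday, with markers for each.

1. Incubate 5 µM protein with 10 µM dye and 1 mM DTT for an hour at room temperature, protected from light. Desalt to remove free dye.
2. Fix for 20 minutes in 4% PFA/0.2% glutaraldehyde prewarmed to 37°C. Quench with 50 mM ammonium chloride for 20 minutes.
3. Wash on ice with 10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2.
4. Stain for 45 to 60 minutes on ice in that buffer with 5% BSA, 0.5% saponin and 500 nM probe. Avoid Triton and methanol, which extract lipids.
5. Wash three times cold, postfix in 2% PFA (10 minutes on ice, 10 at room temperature), quench, rinse and mount.
6. Image patients and controls at matched confluence and identical, unsaturated settings, including a dye-only control.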